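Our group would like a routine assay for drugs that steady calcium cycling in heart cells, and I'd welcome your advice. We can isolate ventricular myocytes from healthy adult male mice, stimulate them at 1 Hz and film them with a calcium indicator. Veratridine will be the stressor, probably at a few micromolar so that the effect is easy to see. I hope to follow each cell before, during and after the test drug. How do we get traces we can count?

Countable traces come from a cell that keeps answering the stimulator while also releasing calcium between pulses. Veratridine creates that state by hindering sodium channel inactivation. Sodium keeps entering late in the beat, which tilts sodium/calcium exchange toward loading the cell with calcium.

It takes very little. In healthy adult mouse myocytes paced at 1 Hz, 20 nmol/L gives extra transients within minutes, and sodium channel blockers make them less frequent. Stronger exposure appears to tip cells into irreversible overload and hypercontracture. A few micromolar, though familiar from voltage-clamp work, could therefore cost you the cell before the test drug arrives.

**Settle the dose.** Treat 20 nmol/L as a working start, since it isn't a known optimum. If micromolar still appeals, divide a few cells from the same isolations among that dose, 20 nmol/L and vehicle. Watch them for the full assay time, because an early burst of activity is no use if the cell collapses before the end. Note the number of unpaced events and the number of hypercontracted cells. The dose you need holds activity above vehicle and leaves cells alive.

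**Record the sequence.** Accept only cells that beat regularly, with nothing between pulses. Film at 20 Hz through baseline, veratridine, and veratridine together with the test drug. Let each treatment flow for more than two minutes.

**Take the drug away.** Keep veratridine in the bath during this last stage, and see whether the extra transients reappear. That gives you the "after" recording under the same challenge.

**Count the peaks.** Overlay the stimulus times on the final 50 seconds of each stage and total the peaks that don't match one. Compare these totals within each cell, bearing in mind that a working blocker may leave some events.

Write 20 nmol/L into the first version of your assay and tune it from your own cells' responses.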